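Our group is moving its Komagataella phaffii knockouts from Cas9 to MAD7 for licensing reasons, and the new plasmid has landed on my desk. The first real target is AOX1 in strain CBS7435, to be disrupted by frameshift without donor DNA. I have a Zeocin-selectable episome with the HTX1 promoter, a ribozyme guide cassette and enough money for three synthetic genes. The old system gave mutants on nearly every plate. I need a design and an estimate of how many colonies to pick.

The old system's success is a poor guide here. Its human codons and SV40 nuclear localization signal (NLS), carried over to MAD7, would probably give me hardly any knockouts. The NLS from this yeast's own Set7 protein usually does far better with a human-codon gene.

First, then, I will draw the fusion as all of MAD7 with the stop removed, the Set7 NLS in frame, and a new stop. I won't keep SV40 as insurance, since I don't know how two signals would behave.

Second, "human-optimized" does not specify a gene. Depending on the version, I could get roughly one edited colony in five or the great majority, even with Set7. If I can obtain a validated sequence, I will have it made base for base, with the vendor's optimizer turned off. Otherwise my three orders will be two different human versions and the developer's E. coli version, all with Set7. I will skip host codons, which can fail with Set7 even where SV40 gives some editing.

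Third, I will take the scaffold the developer lists for E. coli, expecting only a small gain.

Fourth, each construct gets a GUT1 trial run, because these preferences have been established in few settings. I will record transformant numbers, test 60 random colonies on glycerol and sequence a handful that grow badly. A yield far below empty vector may mean toxicity. If editing is weak, I must question the NLS and coding sequence before spending everything on new guides.

Finally, the best construct gets about six AOX1 guides, since some genes accept very few. From the measured edited fraction p, my chance of at least one mutant in n picks is 1 − (1 − p)^n. If p is 0.2, 14 picks give about 95%.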